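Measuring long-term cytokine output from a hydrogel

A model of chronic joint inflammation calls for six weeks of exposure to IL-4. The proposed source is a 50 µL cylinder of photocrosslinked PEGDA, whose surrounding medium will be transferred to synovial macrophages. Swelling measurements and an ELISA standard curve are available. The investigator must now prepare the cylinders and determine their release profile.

The order of preparation largely decides success. Dilute IL-4 present during photocrosslinking can be almost wholly lost to detection, apparently because radicals alter it or attach it to the network. A surrogate tested at milligrams per millilitre gives false reassurance.

First make cytokine-free cylinders from 10% PEGDA (4 kDa), 0.5% Irgacure 2959 and 5% potassium 3-sulfopropyl acrylate, curing away from oxygen for ten minutes at 365 nm. The last ingredient binds IL-4 electrostatically and prolongs its release. Next, leach the cylinders in PBS at 37 °C for five days, then sterilise and triple-rinse them. Load each by immersion in 250 µL of 2 µg/mL IL-4 for 24 hours at the same temperature.

Collect into 1 mL of medium with serum, renewing it three times in the first six hours, daily to day five, and every two to five days thereafter. The fraction released is Σ(concentration × collected volume)/uptake, where uptake is loading-bath depletion corrected for tube and rinse losses. Expect only a few ng/mL by week six, and verify that the macrophages still respond.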